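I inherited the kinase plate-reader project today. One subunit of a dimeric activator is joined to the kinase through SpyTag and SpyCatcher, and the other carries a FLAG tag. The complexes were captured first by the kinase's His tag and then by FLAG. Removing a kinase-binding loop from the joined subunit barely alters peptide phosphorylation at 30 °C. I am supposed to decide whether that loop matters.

I cannot decide until I know what is in the wells. Losing a kinase contact could free the FLAG subunit after purification, even with its dimer interface untouched. It would then form wild-type dimers that might supply the missing activity. I will measure every construct by size exclusion with multiangle light scattering in kinase buffer at 30 °C, watching for free activator dimers and oversized assemblies. I can call the loop dispensable only if the mutant itself remains one species of the correct mass. Otherwise, its rate belongs to a mixture.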